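"This carrier doesn't work" is the hasty verdict when vesicles loaded with a fluorescent oligonucleotide give no signal. Yet in a small preparation, one ultracentrifugation to remove free cargo can take almost all the vesicle-associated fluorescence with it, probably through poor vesicle recovery.

"This tissue yields few cells" can be equally mistaken. The first enzyme digests of early rhesus placenta give sparse, impure epithelial cells, while later ones can be much richer, possibly because surface material comes away first. Both verdicts blame the material for what the collection procedure missed.

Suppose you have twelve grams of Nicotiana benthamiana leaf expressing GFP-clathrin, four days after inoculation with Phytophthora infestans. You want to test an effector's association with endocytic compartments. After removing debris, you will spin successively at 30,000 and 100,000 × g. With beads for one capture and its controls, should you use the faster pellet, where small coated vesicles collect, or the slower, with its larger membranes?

Either choice makes one fraction speak for the whole, so any target sorted into the other will seem not to exist.

| Case | Tempting choice | What is missed |
|---|---|---|
| Carrier | Keep only the re-pelleted material | Most loaded signal |
| Placenta | Keep only early digests | The best cells |
| Leaf | Keep only small vesicles | Larger labelled compartments |

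Choosing by textbook vesicle size thus risks a false "no association". Unlike the carrier's cleanup, however, the spin can stay, because its pellet is usable.

The analogies cannot tell you which pellet wins. That is a particular, qualitative finding: in these leaves, effectors co-purify mainly from the 30,000 × g pellet, probably because clathrin persists on early endosomes. Choose that pellet, resuspend it without detergent, and capture on anti-GFP beads. Finding bait and effector in both crude pellets does not make them equivalent. When supplies allow, confirm the choice for your effector by comparing both eluates from equal tissue.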